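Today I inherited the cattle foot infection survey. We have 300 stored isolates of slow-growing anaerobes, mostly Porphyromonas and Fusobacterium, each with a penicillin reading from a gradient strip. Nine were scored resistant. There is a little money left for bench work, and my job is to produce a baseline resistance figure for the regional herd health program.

That 3% is probably too low, since strips can make resistant fastidious anaerobes look penicillin-susceptible. Error bars will not fix this, and little is known about the shortfall in each genus, so I must measure it. I will spend the money on agar dilution for a random sample of the 291 susceptible isolates, plus the nine, keeping the breakpoint unchanged. My baseline will be p + (1 − p)q, where p is the confirmed strip-resistant count over 300 and q is the share of the susceptible sample that proves resistant.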